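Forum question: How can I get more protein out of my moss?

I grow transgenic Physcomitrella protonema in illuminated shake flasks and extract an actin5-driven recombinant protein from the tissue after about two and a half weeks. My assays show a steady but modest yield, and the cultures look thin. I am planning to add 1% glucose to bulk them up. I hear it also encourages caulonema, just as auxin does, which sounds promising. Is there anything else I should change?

Best answer: Leave the glucose out. With this promoter in lit moss, it can cost you most of your protein by that harvest date, with little or no extra growth in return. Sucrose is no safer, and can look harmless for a week before the product disappears.

The caulonema argument fails because sugar and auxin both induce those filaments while pushing product in opposite directions. Why sugar does this is unknown.

Try auxin itself. Inoculate about 100 mg dry weight per litre into sugar-free Knop medium with microelements and 1 g/L MES at pH 5.5. Give at least three flasks 10 µM 1-naphthaleneacetic acid early on, and leave three untreated. Assay the tissue repeatedly up to your normal harvest, since the peak may come sooner. Choose the condition and day with the highest product per gram multiplied by harvested fresh weight.

The evidence on sugar covers only one line, protein and promoter, at 1%. If you want to check yours, run sugar-free controls alongside for the full period.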